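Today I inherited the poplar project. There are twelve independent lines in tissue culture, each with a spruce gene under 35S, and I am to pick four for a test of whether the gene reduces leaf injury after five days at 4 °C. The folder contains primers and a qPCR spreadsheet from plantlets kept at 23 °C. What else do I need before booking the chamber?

I need to know which lines express the gene while they are cold, and the spreadsheet cannot tell me. Temperature may alter promoter activity or RNA lifetime. If the message fades on day one, I could dismiss a useful gene without having tested it.

So I'll split all twelve lines and untransformed poplar between 23 °C and 4 °C, with three independent leaf pools per line, temperature and harvest. I'll use plantlets of assay age and sample on days one and five. My reference genes must hold steady in the cold too.

For each sample, ΔCt is transgene Ct minus mean reference Ct. The four lines with the lowest ΔCt in the cold go forward. Beside their injury scores I'll record retention, 2^−(cold ΔCt − warm ΔCt), trusting a decline only if it stands out from the scatter among pools.

One fading line would make me suspect its insertion site. Several would point to the construct and leave a negative result inconclusive. The evidence I know of for such losses concerns one gene under salt, so chilling may do nothing. These samples will tell me.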